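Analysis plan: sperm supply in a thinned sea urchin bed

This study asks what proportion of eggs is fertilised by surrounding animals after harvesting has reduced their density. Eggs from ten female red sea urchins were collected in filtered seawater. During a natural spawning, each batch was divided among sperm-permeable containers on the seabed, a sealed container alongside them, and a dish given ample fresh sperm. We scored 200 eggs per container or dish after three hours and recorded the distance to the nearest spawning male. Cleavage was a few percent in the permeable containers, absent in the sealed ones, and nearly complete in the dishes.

We will estimate fertilisation by surrounding animals directly from the counts, using the ordinary control subtraction.

That calculation can fail for hermaphrodites that can self, such as some corals. Their eggs enter the container with parental sperm, and low fertilisation may be wholly selfed even when sealed controls are blank, so offspring genotypes are needed. Red sea urchins have separate sexes, and our eggs came from females. Any fertilising sperm therefore came from another animal, and neither parentage testing nor a later count for delayed selfing is required.

1. For every container, we will divide the number of normally cleaving embryos by the number of eggs scored. Broken or irregularly fragmenting eggs will not count as embryos.

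2. We will use the dishes to confirm that each batch was fertilisable. Their nearly complete cleavage makes poor eggs an unlikely reason for the low field values.

3. We will use the sealed containers to check for sperm contamination during handling and for activation without sperm. Each female's sealed value will be subtracted from her field value. Because these controls are zero, the field values stand.

4. We will average containers within each female and then average across the ten females. A 95% confidence interval will come from resampling females, since eggs sharing a mother and a container are not independent replicates.

5. We will model fertilised and unfertilised counts against distance to the nearest spawning male using binomial regression, with female as a random effect, and check for overdispersion.

6. We will report the mean, its interval and the distance relationship as fertilisation by surrounding males.

The estimate will apply to enclosed eggs during this spawning event. Mesh can alter water flow, and freely drifting eggs may encounter sperm differently, so we will give the mesh size and exposure time with the result.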